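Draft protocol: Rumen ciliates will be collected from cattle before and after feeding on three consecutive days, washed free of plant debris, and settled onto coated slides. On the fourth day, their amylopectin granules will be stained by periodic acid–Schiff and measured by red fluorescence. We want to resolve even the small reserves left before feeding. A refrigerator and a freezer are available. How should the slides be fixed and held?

Comments: A faint signal has to survive a wait, and it is tempting to choose the preservative by the target's chemical family. Yet related substances can differ in solubility, and a treatment that retains a substance doesn't necessarily leave it staining well.

For a glucose polymer, habit suggests alcohol, which protects soluble glycogen. Amylopectin granules are water-insoluble, however, and in Toxoplasma cysts, methanol fixation and storage at −20 °C reduce their fluorescence while sparing relative trends. With the cause unknown, this is only grounds for suspicion in ciliates. If it carries over, your pre-feeding cells could look empty when they aren't.

Start from the method that gives stronger signal in cysts, and verify it in your cells.

1. Split a pilot sample between cold methanol and the procedure below, hold both for three days, and stain and image them together. This should show whether ciliates are dimmed too.
2. Unless the pilot favours methanol, fix every collection in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes.
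3. Store all slides in PBS at 4 °C until staining.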